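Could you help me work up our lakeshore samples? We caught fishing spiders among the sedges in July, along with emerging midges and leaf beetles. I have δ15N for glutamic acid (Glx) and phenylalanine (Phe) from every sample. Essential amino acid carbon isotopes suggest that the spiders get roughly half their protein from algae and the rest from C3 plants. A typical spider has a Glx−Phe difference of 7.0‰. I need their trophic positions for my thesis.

Most people would start with TP = 1 + (Δ − β)/7.64, where Δ is the animal's Glx−Phe difference and β is the producers'. That suits your insects. Spiders, however, seem to add only about 1.9‰ to Δ, so the equation credits their whole step as a quarter of a level.

First, use each animal's own algal fraction, f, to obtain β = 3.4f − 8.4(1 − f). Treat protein from sunken litter as terrestrial.

Next, remove the spider's contribution and count it as one full step:

TP = 2 + (Δ − β − 1.89)/7.64

With f = 0.5, β is −2.5‰, and your typical spider scores 3.0 instead of about 2.25. Don't divide everything by 1.9, because the insects underneath enrich normally.

Finally, propagate the errors in f, the measurements and all constants, allowing a standard deviation of 1.39‰ on the spider term. That term rests on little evidence, so score your midges and beetles without forcing them to 2, and see whether the spiders land about one level above their diet-weighted average.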